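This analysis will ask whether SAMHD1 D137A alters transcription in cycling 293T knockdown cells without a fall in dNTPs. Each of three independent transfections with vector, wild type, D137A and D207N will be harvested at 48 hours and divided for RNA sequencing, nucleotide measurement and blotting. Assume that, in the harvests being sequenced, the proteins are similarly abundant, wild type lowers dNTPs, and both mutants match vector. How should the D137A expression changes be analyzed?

The natural first move is to contrast D137A with vector and read the differences as occurring without bulk dNTP depletion. That is correct here.

It goes wrong when inactivity is inferred solely from reports on the purified protein, because overexpressed D137A can pull dNTPs down to an intermediate level in cycling 293T cells after SAMHD1 knockdown. That outcome is not uniform among laboratories, which is why each should measure its own pools. In this design, the measurement comes from the sequenced harvests themselves. Wild type shows that depletion is detectable, D207N supplies the hydrolase-dead reference, and the blot excludes weak expression as the reason D137A matches vector.

We will therefore model gene counts by construct, with transfection batch as a blocking factor, and test D137A against vector at a 5% false discovery rate. Wild type against D207N will be the separate contrast for hydrolase dependence. The D137A samples will be analyzed as undepleted, with no adjustment for nucleotide levels.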